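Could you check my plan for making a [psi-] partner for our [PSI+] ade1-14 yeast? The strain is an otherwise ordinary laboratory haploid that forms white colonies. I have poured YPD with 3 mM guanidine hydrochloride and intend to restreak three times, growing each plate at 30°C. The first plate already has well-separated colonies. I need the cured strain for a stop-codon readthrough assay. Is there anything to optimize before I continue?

Your plan is fine as written. The usual guanidine dose becomes a concern in cooler incubations, around 22°C, where it can keep even wild-type cells from forming colonies. Your plates are at 30°C, where 3 mM has little effect on growth, so you have no reason to add a dose pilot.

Pick a few separate colonies and continue through your three passages, allowing roughly two to three days for each. Start every passage from a single colony. Guanidine inhibits the Hsp104 activity that makes new prion seeds, and cell division then dilutes the existing ones away. Carry an untreated line on ordinary YPD alongside.

After the last passage, streak both lines on drug-free medium and allow the color to develop. Cured ade1-14 colonies should be red, while the untreated line should remain white or pale pink. Restreak several red candidates to confirm that the color is stable, and check that they fail to grow without adenine. Because guanidine can induce petites, also confirm growth on glycerol. Then freeze two or three independent isolates and run your readthrough assay.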